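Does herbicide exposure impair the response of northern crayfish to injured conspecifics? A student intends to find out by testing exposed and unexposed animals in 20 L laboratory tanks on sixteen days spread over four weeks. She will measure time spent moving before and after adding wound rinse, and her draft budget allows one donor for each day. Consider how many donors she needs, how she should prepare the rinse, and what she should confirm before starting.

A hasty count gives sixteen donors, which may be about five times what the main experiment needs. It assumes that rinse must be made on the day it is used.

**Question 1. Why might three donors be enough?**

Although freezing has a reputation for inactivating alarm cue, cut-site rinse from this species still makes conspecifics move less after around a month at −20°C. It works even when diluted after thawing to one donor per 10 L, though the effect is gone at about one per 100 L. A single pool could therefore serve all sixteen days. It would also keep the donors constant, although whether that makes responses more consistent remains unknown.

**Question 2. How should she prepare and use the pool?**

She euthanizes a mixed-sex group of at least three crayfish, then cuts across both claw palms and between abdominal segments 1–2, 3–4 and 5–6. Washing all ten cut faces with 10 mL of water apiece yields 100 mL per donor. She filters and combines the washings and freezes daily tubes immediately at −20°C, keeping them for up to about a month. Each day she thaws one, dilutes it between tenfold and a hundredfold, and uses it within 3.5 hours. Each 20 L tank receives 40 mL.

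**Question 3. What must she confirm first?**

Frozen cue does not perform alike in all labs, and inactive rinse would hide any herbicide effect by leaving both groups unresponsive. Allowing a few extra donors, she should test unexposed crayfish with water, four-week-old rinse and fresh rinse, with both rinses at her planned dilution. She adds food odour before the baseline and test periods and scores each animal's change in time moving.

If both rinses fail, she should re-examine the assay and dose. If only the thawed rinse is weak, she should dilute it less or use fresh. If it equals fresh and surpasses water, she should use the frozen tubes.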